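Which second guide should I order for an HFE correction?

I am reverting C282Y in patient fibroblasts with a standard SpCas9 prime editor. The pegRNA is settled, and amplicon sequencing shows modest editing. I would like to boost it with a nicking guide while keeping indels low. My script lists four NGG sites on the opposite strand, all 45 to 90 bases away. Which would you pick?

Best answer: Lists like yours come from scanning only for NGG, but SpCas9 also recognizes NAG weakly. All four guides can nick unedited DNA, and simultaneous nicks promote indels.

Rescan the corrected sequence, opposite the pegRNA protospacer, for 20 bases followed by NGG or NAG. Keep guides whose protospacer the correction changes or whose PAM it creates, however close the nicks. These PE3b guides act mostly after editing, so test them before your four. NAG evidence is thin, so sequence replicates and require better correction than the pegRNA alone, with acceptable indels.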